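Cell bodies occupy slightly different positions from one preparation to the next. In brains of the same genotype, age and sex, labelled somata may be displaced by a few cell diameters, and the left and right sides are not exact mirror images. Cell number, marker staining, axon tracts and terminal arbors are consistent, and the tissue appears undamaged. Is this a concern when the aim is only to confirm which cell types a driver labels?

No, this is normal variation. Cell bodies get pushed around as the brain grows, so shifts of a few cell diameters are expected between animals and between the two sides of one brain. Mounting adds a little more.

Cell type is established by the tract, arbors and marker expression, all of which are consistent in your preparations, as is cell number. Go ahead and assign types on those features, describe soma position by region or cluster, and show a representative brain with the number examined.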